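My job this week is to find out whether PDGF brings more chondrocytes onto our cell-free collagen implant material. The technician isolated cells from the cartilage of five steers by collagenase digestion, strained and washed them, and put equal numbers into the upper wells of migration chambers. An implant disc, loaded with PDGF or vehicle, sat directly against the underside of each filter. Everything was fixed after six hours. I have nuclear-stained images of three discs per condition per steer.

Before trusting cells on an implant as a recruitment measure, I want to know what controlled their supply. In cartilage explants kept for weeks, the articular surface can erode and apparently release chondrocytes. A treatment that protects the matrix then looks like a poor attractant. Reports on that are mixed, and anyone with explants should check it by grading erosion and counting implant cells in the same sections.

Here, though, the cartilage was digested before the assay began, and each chamber received the same number of free cells. There is no surface for PDGF to protect and no matrix left to release anything. The ordinary comparison of counts is right, and I'll proceed with it.

First, I'll have the image names coded so that I can't tell loaded discs from controls. I'll exclude chambers only for recorded technical faults, such as a torn filter, and settle that before decoding.

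Second, I'll count nuclei with one threshold and the same pattern of fields on every disc. Dividing by the imaged area gives cells per square millimeter. A few hand counts will show whether the software is merging neighboring nuclei.

Third, I'll average the three discs in each condition for each steer. Those discs share a cell preparation, so my sample size is five.

Fourth, I'll subtract each steer's vehicle mean from its PDGF mean and plot the five differences. I'll report their average with a 95% confidence interval, which is the mean ± 2.776 × SD/√5, using the standard deviation of the differences.

If the interval lies above zero, I'll conclude that PDGF loading brings more chondrocytes onto the material in this assay. Six hours leaves little time for division to explain a difference. If the interval spans zero, I'll report that no clear effect was detected and give the range that remains plausible.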